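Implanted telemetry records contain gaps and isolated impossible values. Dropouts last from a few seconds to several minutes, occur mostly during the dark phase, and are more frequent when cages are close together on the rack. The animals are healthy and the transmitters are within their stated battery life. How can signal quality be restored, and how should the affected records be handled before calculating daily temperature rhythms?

The likeliest cause is crosstalk between neighbouring transmitters, compounded at night by animals climbing or moving beyond receiver range. Space the cages about 30 to 45 cm apart, or as the manufacturer specifies, including vertically. Where space is tight, use alternate positions or grounded metal dividers. To confirm crosstalk, remove one cage and see whether its receiver still reports a signal.

If an isolated cage still has gaps, move a spare transmitter around it to find dead spots, then centre the receiver, lower climbing structures or add a second receiver. Errors appearing simultaneously across channels suggest electrical noise, so move power supplies and check equipment that runs at night. Verify any fix over a full dark phase.

Keep the raw files and apply the same cleaning rules to every animal. For mice, reasonable starting points are to flag values outside 30 to 42 °C and isolated jumps above 1 °C per minute, lowering the bottom limit if torpor is possible. Inspect for stretches that copy a neighbour, because crosstalk can also produce plausible values.

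Take medians in 5 to 10 minute bins, interpolate only gaps under about 10 minutes, and exclude days missing more than about 20% of either phase. Averaging raw points would underweight the warm dark phase. Cosinor fitting and Lomb-Scargle periodograms both tolerate gaps, so check that the results agree without interpolation, and report missing data by group and phase.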